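At a glance, I'd have said p53 does nothing to restrain engineered, RAS-driven mammary cells, since they form colonies in soft agar with or without it. But withholding growth supplements for three days suppresses the colonies that retain p53. Constant feeding possibly removes the stress it responds to.

Likewise, an extract can leave pigmentation genes unchanged in melanoma cells grown alone, yet induce them alongside an otherwise inactive trace of a hormone normally supplied by neighbouring skin cells. Both routine tests omit the circumstance in which the factor counts.

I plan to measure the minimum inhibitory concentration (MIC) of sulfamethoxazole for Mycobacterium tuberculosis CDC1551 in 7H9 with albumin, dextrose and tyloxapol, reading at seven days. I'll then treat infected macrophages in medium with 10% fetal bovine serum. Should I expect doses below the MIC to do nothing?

My broth, like those isolated pigment cells, lacks input from surrounding cells, so it could conceal activity. The counterpart of the hormone is vitamin B12, which the host appears to provide. CDC1551 has defective MetH, and B12 represses its remaining methionine synthase, MetE. Folate gets trapped and sulfonamide susceptibility rises sharply. Doses I'd have dismissed may therefore work in macrophages.

I'll measure MICs without B12, with 1 µM cyanocobalamin, and with B12 plus 1 mM methionine, to check for simple methionine starvation. Each condition needs growing drug-free controls and a MetH-intact reference. I expect a large drop with B12 only in CDC1551, and will extend my macrophage doses downward accordingly.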